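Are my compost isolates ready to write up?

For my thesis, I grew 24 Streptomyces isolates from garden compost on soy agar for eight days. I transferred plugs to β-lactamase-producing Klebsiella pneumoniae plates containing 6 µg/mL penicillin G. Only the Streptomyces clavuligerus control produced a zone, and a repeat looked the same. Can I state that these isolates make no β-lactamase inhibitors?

You cannot say that yet. Your dose suits strong clavulanic acid producers such as the control, whose success says nothing about weaker ones. Partial inhibition probably leaves enough enzyme to handle 6 µg/mL.

Put fresh plugs on 0, 6 and 60 µg/mL plates side by side. A zone confined to 60 suggests a weak or scarce inhibitor, whereas one at 0 signals an antibiotic. The high dose is only lightly validated, so confirm that your lawn tolerates it. If everything remains blank, write "not detected" and give your conditions.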